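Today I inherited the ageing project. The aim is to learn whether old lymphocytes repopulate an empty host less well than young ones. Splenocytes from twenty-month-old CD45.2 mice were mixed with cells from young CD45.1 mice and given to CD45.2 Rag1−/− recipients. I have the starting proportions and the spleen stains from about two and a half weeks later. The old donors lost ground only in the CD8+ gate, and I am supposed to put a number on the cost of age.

I should request a repeat that includes young CD45.2 cells against young CD45.1 cells before quoting any number. At present, age and congenic background change together. Even with ordinary wild-type donors, CD45.1 CD8+ cells can gain a two- to tenfold lead in these recipients. The steady CD4+ and B cell gates offer me no reassurance, since that bias leaves them steady too.

I will take young and old CD45.2 donors from one colony and use a single competitor pool, keeping recipients, sex, cell number and timing alike. Within each lineage, I will divide each animal's final CD45.2/CD45.1 ratio by the injected ratio and take log2. The old group's average minus the young group's average estimates the age effect, provided age and background effects multiply. Its confidence interval should come from a model blocked by experiment.

Only one laboratory's observations support this bias, so my young group will show how large it is here. Until then, I can record the CD8 shortfall but cannot assign it to age.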